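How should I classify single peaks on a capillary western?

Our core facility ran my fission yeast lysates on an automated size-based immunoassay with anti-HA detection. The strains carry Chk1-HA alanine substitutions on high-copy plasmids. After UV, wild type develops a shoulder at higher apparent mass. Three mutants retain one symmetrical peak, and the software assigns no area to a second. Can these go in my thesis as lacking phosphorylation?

Best answer: Those traces cannot support that claim. A shoulder is a mobility shift, and a small modified population can disappear under the main peak just as it can on a gel. High-copy expression already makes that population proportionally small. Seeing the wild-type shoulder does not establish that you would see a lesser one.

Make fresh lysates with phosphatase inhibitors, before and after UV, including wild-type, S345A and vector-only strains. Pull down Chk1-HA from roughly 10 mg of protein per sample. Run equal portions on two conventional 8% gels, then blot one for fission yeast phospho-S345 and the other for HA to measure recovery.

Classify a mutant as phosphorylated whenever UV reproducibly induces the phospho-specific band, regardless of intensity. Reserve "no detectable S345 phosphorylation" for mutants lacking it despite recovery like wild type, with a working positive control and blank negative controls. Anything else stays unclassified.

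I cannot give you a sensitivity gain over your instrument. Check UV survival too, and be suspicious of the assay if a negative mutant survives normally.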